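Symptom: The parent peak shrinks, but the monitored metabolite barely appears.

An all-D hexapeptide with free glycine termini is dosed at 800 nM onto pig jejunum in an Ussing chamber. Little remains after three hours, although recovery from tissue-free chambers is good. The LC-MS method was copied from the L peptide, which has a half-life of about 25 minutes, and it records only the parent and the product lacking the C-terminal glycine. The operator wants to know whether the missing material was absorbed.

The likely cause is cleavage to a product that the method does not record. Terminal glycines cannot be made D, so they stay vulnerable to brush-border enzymes, while the substitution can shift which end is mainly trimmed.

To fix this, add the products lacking the N-terminal glycine and both glycines, then reinject retained samples. Compare the loss with what digestion alone could explain. Twice the L half-life is 50 minutes, and 2^(−180/50) leaves about 8%, or 66 nM. A margin of 25 to 100 minutes allows anything from under 1% to about 30%. Loss on that scale needs no absorption to account for it.

Recalibrate from about 5 nM to 1 µM and verify sensitivity in quenched samples. Because the twofold figure is tentative and laboratories report differing outcomes, measure the rate yourself. Sample every 20 minutes from dosing to 100 minutes, check that ln(concentration) is linear in time, and obtain the half-life from −0.693/slope. Rising fragments support degradation. Pursue uptake or tissue binding for any loss that they leave unexplained.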